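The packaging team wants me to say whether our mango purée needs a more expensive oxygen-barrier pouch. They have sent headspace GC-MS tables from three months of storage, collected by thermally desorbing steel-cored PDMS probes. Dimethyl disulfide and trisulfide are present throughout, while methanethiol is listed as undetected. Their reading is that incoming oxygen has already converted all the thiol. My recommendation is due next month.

Before blaming the pouch, I have to ask whether sampling could produce this pattern. A probe with a steel core can overlook plenty of methanethiol and may boost polysulfide signals, perhaps through oxidation on the metal, although that is unproven. Switching to a carbon coating would not settle it.

I will remeasure retained pouches with thin-film SPME plus one glass-jacketed PDMS bar, whose combined surface and capacity can capture all three compounds at low µg/kg levels. Each sealed 20 mL vial gets 3 g of mango, internal standard, and both conditioned devices held at a constant depth in the headspace. They sit still for 150 minutes at 40 °C before being desorbed together. Standards go in mango too.

This pairing has had mixed success between labs. I will first dose purée with roughly 10 µg/kg of methanethiol by itself and try both samplers against unspiked controls. Extra polysulfide seen only with the probe would implicate sampling, whereas a rise with both could reflect the purée. My pouch recommendation must wait for a sampler that sees the thiol.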